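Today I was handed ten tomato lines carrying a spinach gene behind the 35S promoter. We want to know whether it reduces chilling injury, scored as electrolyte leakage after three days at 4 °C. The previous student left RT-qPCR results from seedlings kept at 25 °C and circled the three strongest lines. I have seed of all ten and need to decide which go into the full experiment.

Those circles tell me which lines express well in the warm. Cold could change 35S activity or the message's stability, and if the transcript fades during chilling, a useful gene could look ineffective.

Before choosing, I will put all ten lines and wild type at both temperatures, using seedlings of the assay age and three independent pools per combination. I will harvest during the three-day exposure, before any rewarming.

With references that are stable in the cold, I will calculate ΔCt = Ct(transgene) − mean Ct(references). **The lines with the lowest ΔCt at 4 °C go forward.** Beside each leakage value I will record retention, 2^−(cold ΔCt − warm ΔCt). One means no change and 0.5 means half is left, although a drop only counts if it stands out from replicate variation.

Loss in a single line would suggest an insertion effect. Loss across independent lines would point to the construct and make a negative result inconclusive. I don't know how often this happens, since the evidence is slim and concerns salt, so I will measure before redesigning anything.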